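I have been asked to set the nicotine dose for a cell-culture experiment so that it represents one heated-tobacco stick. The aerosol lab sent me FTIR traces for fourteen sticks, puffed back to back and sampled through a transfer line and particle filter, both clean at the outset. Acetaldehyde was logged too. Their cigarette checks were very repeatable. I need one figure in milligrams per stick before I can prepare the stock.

Heated-tobacco condensate can build up in lines and filters and absorb nicotine, so successive sticks read lower and later, however steady the cigarettes were. A late plateau could therefore make me underdose the cells. I will subtract acetaldehyde's peak time from nicotine's for each stick and keep sticks from the first, stopping before that gap widens or yield drops. That may leave three or four, though the onset depends on the rig. Their mean integrated yield, tails included, sets my dose, once I have checked it against pad collection.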